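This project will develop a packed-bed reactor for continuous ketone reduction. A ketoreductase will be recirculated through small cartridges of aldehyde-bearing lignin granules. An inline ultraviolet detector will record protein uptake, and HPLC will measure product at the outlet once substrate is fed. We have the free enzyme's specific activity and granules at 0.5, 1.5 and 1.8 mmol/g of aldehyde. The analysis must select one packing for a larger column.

An uptake trace arises from two processes at once: coupling to aldehydes and adsorption to lignin itself. Outlet product comes only from enzyme that remains active. Sparse aldehydes, normally chosen to limit distortion, leave more hydrophobic backbone exposed, which probably inactivates protein. Cartridges with identical uptake may therefore differ severalfold or more in output.

1. The 1.5 mmol/g packing will be our default. All packings will receive 5 mg protein per gram for the same recirculation time.
2. A control cartridge will contain granules reduced with sodium borohydride before loading. Substantial uptake there will be read as noncovalent adsorption.
3. The deciding outcome will be activity per gram of washed packing, calculated as outlet product concentration × flow rate / packing mass, at matched flow and low conversion.
4. We will also report yield, as (offered activity − activity left in the loop) / offered activity, and recovery, as bound specific activity / free specific activity. Yield will not determine the ranking.
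5. High yield with poor recovery and strong control uptake will trigger a coating step. Granules will stand overnight in 10 mg/mL polyethyleneimine at pH 10, then be reduced with borohydride, washed, and loaded for one hour in 10 mM phosphate at pH 8.
6. A spare coated cartridge will be flushed with 3 M sodium chloride and then ethanol, with the fractions examined by electrophoresis. Protein that needs ethanol to elute will indicate residual hydrophobic contact.
7. We will follow activity through repeated runs. If ionically held enzyme leaches, we will try grafted glucosamine oxidized with periodate, which keeps attachment covalent.

We anticipate modest recovery. The density trend has little evidence behind it, with no established optimum or benefit above 1.9 mmol/g. Coating may also alter enzyme location and mass transfer, so an improvement will not prove the hydrophobic explanation.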